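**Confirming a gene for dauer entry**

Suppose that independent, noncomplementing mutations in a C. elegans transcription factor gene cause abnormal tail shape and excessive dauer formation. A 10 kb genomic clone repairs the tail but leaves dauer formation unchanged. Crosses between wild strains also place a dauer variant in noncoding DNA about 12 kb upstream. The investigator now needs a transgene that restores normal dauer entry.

The efficient course is to start large and trim afterward. A clone ending just beyond the variant seems complete, but crosses cannot locate elements that both parents share. Such elements may lie far away on either side.

Select overlapping fosmids providing roughly 25–40 kb of each flank, including the whole of any neighboring gene that contains the variant. Co-inject them at about 10 ng/µL each with a fluorescent marker, allowing them to recombine in the array. Prepare parallel lines with the individual fosmids, the 10 kb clone and the marker alone. Score tails and dauers separately, using at least three lines per mixture and three assays per line.

When rescue requires the combination, cut back each end and verify that disrupting the target gene eliminates rescue. When all mixtures fail, try a wider span or complex genomic carrier DNA.

The recommended lengths derive from just one locus, where the added DNA may provide enhancers or protection from silencing. Only trimming reveals the requirement at a new gene.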